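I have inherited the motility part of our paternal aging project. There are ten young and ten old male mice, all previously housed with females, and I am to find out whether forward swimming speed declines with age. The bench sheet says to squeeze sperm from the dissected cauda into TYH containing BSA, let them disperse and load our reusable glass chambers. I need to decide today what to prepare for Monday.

The word that matters on that sheet is "cauda." These will be epididymal sperm, and their medium contains albumin, so I expect only a small minority to cling to the chamber.

Had the sheet told me to flush the females after mating, I would be planning differently. Freshly ejaculated mouse sperm mostly catch on glass by their heads, BSA notwithstanding, and their tails keep going, so the software can mistake them for slow swimmers. I would then have to try something like an agarose film and show that it worked on a fresh ejaculate. But the likely culprit is contact with accessory gland fluid, and a male's mating history does not expose the sperm still stored in his cauda to that.

So I will clean the chambers as usual and leave them uncoated. I will make up the medium, warm the stage to 37°C, fix the dispersal time and alternate young and old animals. After my normal look through the videos, I will compare the ages using one mean straight-line velocity per mouse.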